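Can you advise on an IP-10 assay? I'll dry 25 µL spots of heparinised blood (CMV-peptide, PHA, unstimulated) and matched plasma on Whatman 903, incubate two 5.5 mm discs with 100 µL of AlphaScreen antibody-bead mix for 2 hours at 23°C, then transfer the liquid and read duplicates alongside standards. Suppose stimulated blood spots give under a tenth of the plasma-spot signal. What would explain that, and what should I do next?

AlphaScreen relies on singlet oxygen passing from donor to acceptor beads, which emit at about 520–620 nm. There is no wash, so everything eluted stays in the light path. Haemoglobin absorbs strongly in that range and can also quench singlet oxygen.

Your two discs hold roughly 20 µL of blood, whose cells lyse on drying and rewetting. That could give roughly 20–30 mg/mL haemoglobin in the assay, enough to suppress most of the signal, and transferring the liquid carries it along. Red cells displacing plasma explain only about a twofold drop.

The likeliest explanation is therefore haemoglobin quenching, and the low readings should not be taken as a weak IP-10 response. To confirm this, add equal amounts of IP-10 to already eluted unstimulated blood and plasma spots. A much smaller signal increase in the blood eluate shows interference independently of extraction.

For blood spots, switch to a washed sandwich ELISA with standards spotted in blood, since dilution could lose weak CMV responses. Keep AlphaScreen for the plasma spots.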